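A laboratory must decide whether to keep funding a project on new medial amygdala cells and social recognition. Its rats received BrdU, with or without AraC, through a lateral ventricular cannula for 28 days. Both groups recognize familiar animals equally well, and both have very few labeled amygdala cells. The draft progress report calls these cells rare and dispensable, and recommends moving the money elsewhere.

A BrdU count arises only when the label reaches cells as they copy their DNA, so it reflects delivery as well as division.

**1. Do these data justify ending the project?**

No. Ventricular BrdU and AraC act mainly on periventricular progenitors and appear to miss the medial amygdala. Its new cells may have been present throughout, unlabeled and unsuppressed, so their role remains untested.

**2. What should be funded first?**

Fund a direct check, since the evidence for limited reach is thin. Infuse AraC or vehicle while giving every rat daily intraperitoneal BrdU. The customary range is 50–200 mg/kg; use the lowest dose that labels reliably and spares growth. Calculate 1 − (mean AraC count ÷ mean vehicle count) separately for the amygdala and a periventricular control.

**3. When is another recognition experiment worthwhile?**

It is worthwhile once both regions show knockdown. A reduction confined to the control calls for validated local infusion or another target. No reduction anywhere calls for checking delivery and dose.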